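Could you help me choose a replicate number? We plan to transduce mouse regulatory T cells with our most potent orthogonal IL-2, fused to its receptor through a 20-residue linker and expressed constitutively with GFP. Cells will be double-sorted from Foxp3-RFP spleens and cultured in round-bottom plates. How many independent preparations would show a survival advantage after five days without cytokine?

Contaminating conventional T cells would be the usual concern, but your double sort largely deals with them. What the calculation depends on more is that you chose a ligand for its performance in solution and will use it permanently attached. An attached tight binder may engage its receptor soon after synthesis and send it for degradation, although that explanation is untested.

Your potent IL-2 could therefore leave the cells nearly starved. More replicates would only make you more confident, perhaps wrongly, that tethering cannot support them.

In this system, soluble potency can rank fusions backwards. The evidence covers just two variants, so run a pilot before fixing the sample size. Include attenuated ligands, and cross each with CD25-derived and glycine-serine linkers of 15–26 residues. Withdraw cytokine alongside starved and fed controls, and divide the GFP-positive fraction on day five by that on day one. Confirm the best combination with Bcl-2 and dye dilution, then use its effect size and variation between preparations to calculate your replicates.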